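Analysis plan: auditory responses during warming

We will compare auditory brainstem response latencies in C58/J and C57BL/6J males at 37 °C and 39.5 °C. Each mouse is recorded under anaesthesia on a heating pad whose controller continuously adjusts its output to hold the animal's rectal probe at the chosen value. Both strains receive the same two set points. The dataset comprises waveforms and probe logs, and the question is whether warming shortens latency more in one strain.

We will treat the two set points as equivalent exposures across strains and compare the latency changes directly.

A shared setting would be misleading if it specified the air around awake animals. Under those conditions, C58/J needs about 33.5 °C to reach a body temperature of 39.5 °C, and overshoots 40 °C at the 38.5 °C appropriate for C57BL/6J, despite its lower resting temperature. Each strain then requires its own calibration, beginning several degrees low. In this experiment, however, the set point is the animal's own rectal temperature. The controller supplies whatever heat that individual needs, so no strain-specific calibration or correction is required.

For each mouse, we will subtract latency at 37 °C from latency at 39.5 °C. We will compare these changes between strains with Welch's t-test and report the mean difference with its 95% confidence interval. The mouse is the unit of analysis. Routine quality control will confirm from the logs that temperature was stable during acquisition, and conclusions will be restricted to anaesthetized animals.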